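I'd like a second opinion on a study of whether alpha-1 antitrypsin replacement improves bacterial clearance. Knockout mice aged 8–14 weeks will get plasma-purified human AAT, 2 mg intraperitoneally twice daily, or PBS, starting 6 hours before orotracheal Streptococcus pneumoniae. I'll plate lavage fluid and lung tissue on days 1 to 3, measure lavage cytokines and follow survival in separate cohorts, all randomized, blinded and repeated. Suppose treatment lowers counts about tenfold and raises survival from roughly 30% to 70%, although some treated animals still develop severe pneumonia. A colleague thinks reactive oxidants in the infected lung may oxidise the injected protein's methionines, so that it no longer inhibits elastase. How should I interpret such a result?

Tenfold lower counts and a rise in survival from 30% to 70%, reproduced under randomized, blinded conditions, would indicate that AAT replacement improves bacterial control and protects these mice.

Your colleague's chemistry is sound. Neutrophil oxidants can modify methionine 358 in the reactive loop and sharply reduce elastase inhibition. To undermine the treatment, however, oxidation would have to disable most of the protein reaching the lung throughout the infection. You are giving roughly 100 mg/kg every 12 hours, starting before inflammation develops, and leaky inflamed vessels will keep admitting fresh protein. Some inactivation close to neutrophils is likely, but complete loss is not.

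The direction of the effect also matters. Losing active drug would shrink the difference from PBS, so oxidation would be worth investigating if treatment had failed. It gives no reason to doubt a benefit you have observed. Nor do the severe cases require that explanation, since variation in delivered inoculum and host response routinely leaves some animals unprotected by an effective treatment.

The straightforward interpretation holds: replacement begun before infection lowers pneumococcal burden and improves survival in AAT-deficient mice, by about 40 percentage points here. Report both effects with confidence intervals, and use the cytokines to describe the accompanying inflammation. Protection of host defence proteins and tissue from elastase is a plausible mechanism, and the efficacy conclusion stands whether or not it is the only one.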